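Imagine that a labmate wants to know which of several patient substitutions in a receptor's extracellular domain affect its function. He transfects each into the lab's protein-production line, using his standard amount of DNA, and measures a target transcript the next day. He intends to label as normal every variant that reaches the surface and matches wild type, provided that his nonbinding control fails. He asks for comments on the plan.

His passes need confirming. An assay in production cells can pass a receptor variant that fails elsewhere, even while a severe control behaves properly. That is reason to check his receptor.

He should transfect the production line and a disease-relevant line at three DNA doses, keeping readout, timing and serum identical. Within each host, activity is (variant − empty vector)/(wild type − empty vector). If only the production line passes a variant throughout, he should believe the relevant line. If lower doses or matched conditions reveal a defect in production cells, he should adopt them. If both lines pass it and the control fails, he should report no defect detected under those conditions.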